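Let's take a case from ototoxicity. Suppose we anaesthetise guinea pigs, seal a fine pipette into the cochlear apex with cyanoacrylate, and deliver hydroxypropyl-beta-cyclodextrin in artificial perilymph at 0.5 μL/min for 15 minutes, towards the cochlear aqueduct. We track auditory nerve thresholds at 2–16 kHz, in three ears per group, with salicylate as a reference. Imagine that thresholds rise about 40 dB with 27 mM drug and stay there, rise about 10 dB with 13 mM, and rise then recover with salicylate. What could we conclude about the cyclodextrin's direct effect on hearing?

The first consideration is whether the delivery itself could raise thresholds. The injection totals 7.5 μL, comparable to the cochlea's perilymph volume, but with the apex sealed, fluid leaves through the aqueduct and little pressure should build at 0.5 μL/min. To explain the result, mechanical injury would have to cause a lasting 40 dB loss selectively in the high-dose ears. The 13 mM ears undergo the same procedure and shift only about 10 dB, while the salicylate ears recover, showing that the preparation can tolerate perfusion and remain sensitive. Any lasting procedural contribution is therefore probably around 10 dB or less.

Osmotic stress is another possibility, since 27 mM drug adds roughly 9% to perilymph osmolality if uncompensated. That could produce a modest shift, but it should ease as water equilibrates and is an unlikely source of a sustained 40 dB loss. A steep concentration dependence is, by contrast, reasonable for a compound that extracts membrane cholesterol.

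The supported conclusion is that hydroxypropyl-beta-cyclodextrin acts directly within the cochlea to impair hearing in a concentration-dependent way, without needing systemic exposure. At 27 mM it causes a substantial loss that, unlike salicylate's, does not reverse during the recording period. The 10 dB shift at 13 mM indicates little or mild effect and would need an artificial-perilymph-only comparison to be attributed confidently to the drug. Outer hair cell injury is a plausible cause, but nerve thresholds alone establish neither the cellular target nor permanence.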